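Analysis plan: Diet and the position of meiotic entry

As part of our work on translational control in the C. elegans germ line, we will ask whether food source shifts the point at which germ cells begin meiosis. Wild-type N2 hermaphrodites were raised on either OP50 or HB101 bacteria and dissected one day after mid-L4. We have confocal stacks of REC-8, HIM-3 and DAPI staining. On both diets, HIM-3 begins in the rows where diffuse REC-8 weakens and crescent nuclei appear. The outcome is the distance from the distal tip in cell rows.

We will use the standard HIM-3 and REC-8 boundary. HIM-3 can miss entry when loss of RNA regulators removes its signal while cells still begin meiosis, as in gld-1 gls-1 mutants, which call for phospho-SUN-1 staining. Our animals are wild type, and HIM-3 agrees with REC-8 and nuclear shape on both diets, so the existing images are sufficient. For each gonad, we will count rows from the distal tip to where nucleoplasmic REC-8 drops and HIM-3 and crescents appear. We will then compare those counts between diets.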